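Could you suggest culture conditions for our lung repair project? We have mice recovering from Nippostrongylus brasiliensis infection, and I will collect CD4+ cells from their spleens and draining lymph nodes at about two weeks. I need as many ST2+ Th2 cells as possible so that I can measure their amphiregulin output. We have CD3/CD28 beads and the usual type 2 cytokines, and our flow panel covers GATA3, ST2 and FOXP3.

Skip the beads. Helminth-primed Th2 cells need a tissue signal, and anti-CD3/CD28 reduces both the proportion and number that become ST2+, even alongside IL-33. Grow total CD4+ cells at 0.5 million/mL for five days in complete RPMI with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. You do not need IL-4 or anti-IFN-γ.

This is established only for Heligmosomoides polygyrus, so check that it transfers to your worm. Include IL-2-only and bead-stimulated wells, choose by absolute GATA3+ST2+FOXP3− counts, and confirm amphiregulin in the supernatant.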